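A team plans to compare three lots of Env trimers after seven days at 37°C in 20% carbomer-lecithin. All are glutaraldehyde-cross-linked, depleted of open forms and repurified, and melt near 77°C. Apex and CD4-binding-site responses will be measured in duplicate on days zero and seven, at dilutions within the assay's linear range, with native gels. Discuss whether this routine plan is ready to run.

Model answer: Saturated signals could conceal differences between lots, but the readings lie in the linear range. The more serious question concerns the unobserved week, because an unstabilised sample can decay completely before its first follow-up reading, leaving nothing to compare.

That needs a protein susceptible to its surroundings. Unfixed Env is susceptible even when thermostable: carbomer-lecithin can abolish apex and CD4-binding-site signals together within three days at 37°C, while saponin complexes leave about half after a week.

These lots, however, are cross-linked, and fixed trimers remain preserved for a week in either adjuvant. It is the fixation that justifies the schedule, as melting temperature alone would not. The team should run the plan as written and compare the lots by the percentage of starting response retained for each antibody.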